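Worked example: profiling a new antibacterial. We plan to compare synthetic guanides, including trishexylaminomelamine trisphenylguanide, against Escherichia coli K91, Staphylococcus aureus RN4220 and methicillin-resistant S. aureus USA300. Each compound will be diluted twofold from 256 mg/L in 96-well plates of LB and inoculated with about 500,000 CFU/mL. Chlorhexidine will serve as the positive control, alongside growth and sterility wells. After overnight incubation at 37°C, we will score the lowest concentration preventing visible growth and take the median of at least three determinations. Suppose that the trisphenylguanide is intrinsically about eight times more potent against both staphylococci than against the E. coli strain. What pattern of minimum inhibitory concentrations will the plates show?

The medium is LB, whereas standard susceptibility testing uses cation-adjusted Mueller–Hinton broth. Salt and divalent cations can affect how positively charged compounds bind bacterial surfaces, so the absolute MICs might shift by a dilution or so. To erase an eightfold difference, however, LB would have to favour activity against E. coli over both staphylococci by three full dilutions. All three strains grow well in LB and receive the same medium, inoculum and incubation, so there is little reason to expect a selective shift that large. The choice mainly affects comparison with values measured in other broths.

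The plates should show similar MICs for RN4220 and USA300, with E. coli K91 about three wells higher. For illustration, if both staphylococci are inhibited at 2 mg/L, E. coli should need about 16 mg/L. Single determinations may vary by one well, which the medians will help smooth out. Chlorhexidine should inhibit all three at low concentrations, growth wells should be turbid, and sterility wells should stay clear.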